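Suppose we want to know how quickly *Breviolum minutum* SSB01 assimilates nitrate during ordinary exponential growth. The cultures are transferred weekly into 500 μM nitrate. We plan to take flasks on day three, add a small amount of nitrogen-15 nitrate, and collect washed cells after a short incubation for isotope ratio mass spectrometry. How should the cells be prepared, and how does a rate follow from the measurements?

Start with what generates the signal. A western band requires enough nitrate reductase for an antibody to detect, and routine SSB01 cultures often give little or none. That is why they are starved and refed when a positive control is needed. Here the signal is nitrogen-15 accumulating in cells, which happens whether or not the enzyme would be visible on a blot.

Let the nitrogen-15 atom fraction be A₀ in the starting cells, Aₛ in the nitrate after tracer addition, and Aₜ in the cells after time t. If a fraction f of the harvested nitrogen came from that nitrate, mass balance gives:

Aₜ = (1 − f)A₀ + fAₛ

Rearranging gives:

f = (Aₜ − A₀)/(Aₛ − A₀)

With N as the harvested cellular nitrogen per litre of culture, the mean incorporation rate is fN/t. Measure A₀ in an unlabelled sample, and calculate Aₛ from the tracer added and the nitrate remaining on day three.

No term depends on a band, and starvation could distort the very rate we want. Label the unstarved cultures as planned.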